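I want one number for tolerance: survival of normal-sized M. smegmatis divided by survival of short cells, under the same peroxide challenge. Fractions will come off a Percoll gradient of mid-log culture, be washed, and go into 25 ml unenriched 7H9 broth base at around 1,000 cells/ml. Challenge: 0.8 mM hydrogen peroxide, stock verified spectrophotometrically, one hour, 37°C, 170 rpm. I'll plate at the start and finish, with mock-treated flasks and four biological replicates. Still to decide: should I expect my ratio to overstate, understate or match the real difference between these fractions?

The ratio will be fair if both fractions experience the same dose for the whole hour. The main way that could fail is through peroxide breakdown. Larger cells may carry more catalase, so at equal cell numbers the normal-sized fraction might clear its flask faster and look more tolerant than it is.

That would require the cells to consume an appreciable share of the peroxide. A 25 ml flask at 0.8 mM holds 20 µmol, or roughly 10^19 molecules, shared among just 25,000 cells. To remove even 1% in an hour, each cell would have to destroy roughly a billion molecules per second, which is well beyond what a bacterium could manage at this concentration. Differences in catalase could matter in a dense suspension, but here neither fraction can appreciably lower the external dose. Any protection that catalase gives inside a cell is part of the tolerance I want to measure.

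The medium doesn't undermine this. Unenriched 7H9 lacks the catalase and albumin supplied by ADC or OADC, and any slow peroxide loss caused by the broth's metal salts will be the same in both sets of flasks. Both fractions also go through the same gradient and washes.

Dividing each final count by its own starting count removes differences in inoculum and initial plating efficiency. One hour is short against a doubling time of roughly three hours, and the mock flasks will reveal any growth or handling loss. Plating 100 µl should give about 100 colonies at the start, and I can plate more volume at the finish to keep the counts useful.

I'll calculate the mock-corrected survival ratio within each replicate and report the geometric mean of the four, with its confidence interval. I should expect it to match the real difference between these fractions under this challenge, within sampling error.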